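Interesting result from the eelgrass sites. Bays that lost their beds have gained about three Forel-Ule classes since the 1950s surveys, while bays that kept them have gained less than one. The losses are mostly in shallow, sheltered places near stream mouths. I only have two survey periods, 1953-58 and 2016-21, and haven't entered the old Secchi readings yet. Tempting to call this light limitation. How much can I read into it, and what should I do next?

You can say that eelgrass loss is associated with a shift in recorded colour, but not yet that light limitation caused it. My best bet is that stream inputs are involved, though these could harm beds through shading, macroalgal smothering or sedimentation. The cause could also run backwards, since losing a bed lets sediment resuspend, and shallow, sheltered bays are prone to heat stress too. Two survey periods can't show which change came first.

Forel-Ule also measures hue rather than attenuation, and in shallow water, replacing grass with visible bare bottom can itself change the reading.

Check too whether the 1950s crews carried only the Forel classes (1-11), which could create false browning near streams. Suspect this if old turbid samples (Secchi roughly 2 m or less) almost never reach 12 while comparable modern ones often do. If so, drop the colour comparison and use Secchi depth.

Enter the old Secchi readings next, matching seasons and treating casts that reached the bottom as lower bounds. Estimate Kd as roughly 1.7 divided by Secchi depth, then the fraction of light reaching each bed as exp(-Kd × mean water depth). Eelgrass needs around 20% of surface light, so see whether lost beds fell below that while survivors stayed above. Compare bays of similar depth and stream influence.

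If Secchi coverage is poor, look at depth limits. Retreat from the deep edge supports light limitation, whereas losing the shallowest plants first suggests heat or smothering. Old aerial photographs could help date the losses against catchment changes.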